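A leaf injected with a pectate lyase, an enzyme that digests plant cell walls, may soften within hours in acidic buffer yet barely yellow in neutral buffer. Other lyases prefer alkali, so any single buffer distorts their ranking.

Cell fusion assays have a similar difficulty. A shortened receptor can be repaired by supplying its missing end as a peptide, but it looks poor on the intact receptor's schedule, probably because it engages slowly. It needs a longer, suitably warm preincubation with peptide. In both cases, identical treatment suits one contestant better than another.

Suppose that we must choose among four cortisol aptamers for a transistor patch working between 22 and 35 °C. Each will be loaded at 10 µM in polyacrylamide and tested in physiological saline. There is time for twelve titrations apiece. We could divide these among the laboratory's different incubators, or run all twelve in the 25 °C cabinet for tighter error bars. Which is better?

The cabinet imposes one setting on molecules with different preferences, so it rewards whichever happens to suit it. The aptamers correspond to the enzymes or receptors, and temperature to the buffer or schedule. A good candidate could be rejected with impressive precision. Unlike the lyases, though, these candidates cannot each be granted their optimum, because the patch must work throughout its range.

Such gels can detect uncharged cortisol, evidently through capacitance, but the signal can disappear or change sign with temperature although binding continues. Altered refolding is the likely explanation. Therefore use the incubators, running three gels each at 21, 25, 30 and 35 °C. Subtract each temperature's stable blank, keep the sign, and choose an aptamer that responds strongly in one direction throughout.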